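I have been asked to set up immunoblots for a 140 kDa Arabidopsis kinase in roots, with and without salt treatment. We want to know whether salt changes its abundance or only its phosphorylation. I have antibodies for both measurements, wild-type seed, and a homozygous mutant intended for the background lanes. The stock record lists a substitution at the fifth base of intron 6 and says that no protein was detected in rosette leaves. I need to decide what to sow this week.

The position of that substitution changes my plan. It lies beyond the two nearly invariant donor bases, and all the coding exons are intact. Some transcripts may still be spliced correctly. The record also concerns leaves, whereas I will be grinding roots. I should therefore expect a band, perhaps a weaker one, in both untreated and salted mutant samples. If I called that background, I could subtract real signal or reject a good antibody.

What I need most is a validated deletion line, so I will obtain one before starting the functional work.

Meanwhile, I will map the antibody epitopes and check whether skipping exon 6 preserves the reading frame. Each lost codon removes about 0.11 kDa. If the exon held 30 codons, the product would be only about 3 kDa smaller, which I might never resolve at 140 kDa.

I will grow wild type, the intron mutant and the deletion together, harvest untreated and salted roots, and extract them directly into denaturing buffer. All six samples will go on one membrane for total kinase and on a duplicate for phosphorylated kinase. A missing phosphorylation signal would not prove that the protein is gone. I prefer duplicates because peroxide quenching leaves the first antibody bound, where it could obstruct the second.

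A band in wild type and the intron mutant that disappears in the deletion will indicate residual kinase. A band in all three will suggest cross-reactivity. To estimate the fraction remaining, I will divide each total signal by its loading signal, then divide the mutant value by the wild-type value.

If protein persists, the deletion becomes my negative control, although a band will not tell me whether the product is full-length or active. I have no root data yet, and this allele could prove to be a true null. The deletion lanes will let me check.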